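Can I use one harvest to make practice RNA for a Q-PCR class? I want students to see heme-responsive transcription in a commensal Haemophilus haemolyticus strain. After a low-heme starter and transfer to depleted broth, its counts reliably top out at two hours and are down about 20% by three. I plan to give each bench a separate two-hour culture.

Your students could mistake erratic RNA yields for regulation. In heme-starved H. influenzae, RNA can be unusable at peak counts despite only a small subsequent drop. That is unconfirmed for your species, but your decline makes the two-hour harvest suspect.

Try richer starters first, including about 2 μg/ml heme. Follow counts well past harvest, and compare total RNA and target yields among independent two-hour cultures. Prepare the class material with the lowest starter concentration that prevents the decline, gives consistent RNA and still shows clear induction.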